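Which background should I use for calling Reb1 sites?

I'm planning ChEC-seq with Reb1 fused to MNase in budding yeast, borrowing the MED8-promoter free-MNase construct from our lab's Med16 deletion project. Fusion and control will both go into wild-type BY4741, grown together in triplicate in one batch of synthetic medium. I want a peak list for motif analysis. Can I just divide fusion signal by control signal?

ChEC-seq reads come from cuts near the bound protein and from stray cuts in accessible DNA, and free MNase estimates the latter. Deleting Med16 in budding yeast raises this control's signal, which can make mutant binding look too low beside wild type. Your samples all have one wild-type background and one medium, so that distortion cannot enter.

Scale each library to counts per million, average agreeing replicates, and calculate fusion/control in matching windows. Call the reproducibly enriched peaks and take them into your motif search.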